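How much does a mutation take away? Two substitutions in the lipid-binding domain of TKS5 prevent this scaffold protein from reaching endosomes, making lipids seem indispensable. Separating them shows that one removes lipid binding at little cost, while the other abolishes recruitment along with association with a protein partner.

Similarly, an influenza polymerase mutant unable to bind RNA caps travels unusually fast through the nucleus, probably in part because it also lets go of a host enzyme. A more selective mutant moves normally. Each time, an unplanned defect is entered on the planned defect's account.

**Worked case**

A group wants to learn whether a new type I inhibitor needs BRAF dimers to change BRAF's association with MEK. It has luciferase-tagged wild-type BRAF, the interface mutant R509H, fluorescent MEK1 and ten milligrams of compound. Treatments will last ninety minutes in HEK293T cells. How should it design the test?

The obvious design looks for a response that disappears in R509H. But as those mutants lost hold of protein partners, this one can lose hold of the drug. It weakens binding of familiar type I inhibitors about four- to sevenfold, yet spares type II binding, a distinction that no analogy could predict. The new compound is therefore suspect, and underoccupancy could masquerade as dimer dependence. Unlike the TKS5 pair, a single substitution cannot be split, so its effects must be measured separately.

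Begin with purified wild-type and mutant kinase domains. Titrate the compound against an ATP-site tracer by time-resolved FRET, and calculate Ki = IC50 / (1 + [tracer]/tracer Kd), using each protein's own tracer Kd. Next, measure dimerization and MEK association in cells over the same doses, extended to cover any affinity loss. A vanished response supports a dimer requirement only if the mutant binds the compound normally and forms no dimers.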